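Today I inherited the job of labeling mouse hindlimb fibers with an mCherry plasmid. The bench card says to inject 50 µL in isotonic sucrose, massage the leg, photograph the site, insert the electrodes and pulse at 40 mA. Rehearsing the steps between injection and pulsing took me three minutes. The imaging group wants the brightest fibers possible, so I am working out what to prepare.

I need to eliminate those three minutes. Massaging sounds helpful, but my field scales as 1/conductance, and the sucrose dip is already some 40% smaller after a minute and over by five. Just one minute could leave me half the signal.

I'll skip the massage, photograph afterward, and have the electrodes on the needle and the stimulator armed, with double the baseline voltage available. Then I can inject and fire instantly. Since these timings are only lightly supported, I'll check that my pulse I/V really is below the preinjection reading.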